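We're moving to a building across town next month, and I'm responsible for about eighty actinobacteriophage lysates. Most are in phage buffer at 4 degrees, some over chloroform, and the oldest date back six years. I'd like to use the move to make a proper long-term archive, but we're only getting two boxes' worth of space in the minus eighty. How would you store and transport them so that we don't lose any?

I'd freeze two vials of each phage and keep the 4 °C stocks as an independent backup. Two 81-place boxes will just hold that, although 100-place boxes leave room to grow.

- Spot-titre everything this week, oldest first. Re-amplify anything below about 10^8 PFU/ml, aiming for 10^9 or more with as few passages as possible. For apparently dead stocks, plate a larger volume or enrich with the host.
- Draw lysates off any chloroform, which attacks many plastics, and filter at 0.22 µm.
- Add DMSO to about 7%, or glycerol to 15 to 20%, and freeze in screw-cap cryovials with freezer-proof labels. Thaw test aliquots of a varied subset to check recovery. For phages that freeze poorly, try freezing freshly infected cells.
- Put one complete set in each box, ideally in different freezers, and archive the host strains too.
- Move frozen stocks on dry ice in a vented cooler, with vials sealed in bags against carbon dioxide. Carry the liquid stocks upright with cold packs on a separate trip, once the destination fridge is cold.

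If the new freezer won't be running beforehand, move everything chilled and freeze afterwards. Keep the originals until you've confirmed recovery from the archive, and scrape frozen stocks rather than thawing them. Spare lysate or extracted DNA at a collaborator's lab is cheap extra insurance.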